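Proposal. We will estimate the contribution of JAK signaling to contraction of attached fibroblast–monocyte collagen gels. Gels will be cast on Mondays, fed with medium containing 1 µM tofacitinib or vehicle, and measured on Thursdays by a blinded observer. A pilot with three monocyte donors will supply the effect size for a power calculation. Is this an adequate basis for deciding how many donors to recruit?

Review. The calculation would inherit an untested choice, namely one treatment time placed well ahead of the outcome. Where cells pass through several signaling phases, an inhibitor's apparent effect can depend heavily on when it is introduced. Replication makes the estimate for that schedule more precise without revealing what another would achieve.

Monday's dose is meant to prevent contraction that starts around Wednesday. The pilot will probably return an effect near zero, leading you either to budget for an enormous cohort or to drop a correct hypothesis.

The relevant fact about these gels is that 1 µM tofacitinib leaves contraction intact when supplied at 0 h, but largely blocks it when supplied at 24 h. SB-505124, which inhibits the TGF-β receptor, does the converse. Neither the cause nor the optimal hour is known, so the pilot should settle timing before it settles numbers.

Please add a Tuesday arm, kept drug-free until then and dosed into its existing medium. Retain the Monday arm, match vehicle on both days, and include 5 µM SB-505124 on Monday as an inhibition control. Run triplicates and average them within each donor. Then plan recruitment around the paired differences between Tuesday dosing and vehicle, allowing for the uncertainty of so small a pilot.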